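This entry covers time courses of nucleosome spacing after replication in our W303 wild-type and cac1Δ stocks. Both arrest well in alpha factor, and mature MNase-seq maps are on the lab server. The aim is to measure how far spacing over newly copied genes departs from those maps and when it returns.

1. Omit EdU for both strains. Doses that suit wild type can activate the cac1Δ checkpoint and derail replication. Evidence is qualitative, so verify with labelled and unlabelled releases if needed.
2. Grow with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate to make DNA uniformly heavy.
3. Apply alpha factor for 90 minutes, then for 60 in light medium, so new strands will be light.
4. Release at 23°C and fix between about 33 and 80 minutes to span replication.
5. Band purified MNase fragments in CsCl to separate replicated heavy-light from unreplicated heavy-heavy DNA. Dialyse and sequence both.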